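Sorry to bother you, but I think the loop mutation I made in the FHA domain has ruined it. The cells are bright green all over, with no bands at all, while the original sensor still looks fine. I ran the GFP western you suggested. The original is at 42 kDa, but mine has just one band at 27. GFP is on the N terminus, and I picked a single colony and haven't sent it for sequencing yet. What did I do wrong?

My best bet is that your clone has a stop codon or frameshift just after GFP. GFP alone is 27 kDa and fills the cell evenly, so you probably haven't tested your mutation yet. Faulty primers and PCR errors make this common, and it needn't be anything you did.

Sequence the whole plasmid, or read forward from the end of GFP through the domain. The result will separate three possibilities:

1. There is an early stop or frameshift, often within the mutagenic primer. Check that your design keeps the frame, then try other colonies. Reorder the primers if they all share the error.
2. The FHA insert is missing, through a deletion or empty vector carryover. Colony PCR alongside the original will show this today. Again, pick other colonies.
3. The sequence is correct, but the mutant domain misfolds and is degraded, leaving the sturdy GFP behind. Try growing the cells cooler, then a gentler substitution or a position facing the solvent.

I'd miniprep four more colonies now and send them with this one, so you only wait once. Look for a correct sequence and a 42 kDa band before imaging again. If a full-length mutant is still diffuse, you may have a real loss of binding.

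And it's no bother. That western was just the right experiment.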